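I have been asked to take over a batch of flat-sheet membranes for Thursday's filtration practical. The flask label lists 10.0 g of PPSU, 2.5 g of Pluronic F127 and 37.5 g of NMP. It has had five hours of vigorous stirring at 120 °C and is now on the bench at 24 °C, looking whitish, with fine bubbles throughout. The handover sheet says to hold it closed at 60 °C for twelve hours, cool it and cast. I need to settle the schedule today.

Is a warm hold sensible here? At 20 wt.% PPSU, it cannot clear mixtures with 10–15 wt.% F127, which are two-phase from 20 °C upward and need a trip to about −16 °C and back. But my flask has 2.5 g in 50 g, or 5 wt.%, well under the room-temperature limit of about 10 wt.%. The liquid is single-phase on the bench, and whipped-in air accounts for its appearance. Chilling would add nothing. I will degas tonight as written, let it cool to room temperature, make the usual clarity check and cast.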